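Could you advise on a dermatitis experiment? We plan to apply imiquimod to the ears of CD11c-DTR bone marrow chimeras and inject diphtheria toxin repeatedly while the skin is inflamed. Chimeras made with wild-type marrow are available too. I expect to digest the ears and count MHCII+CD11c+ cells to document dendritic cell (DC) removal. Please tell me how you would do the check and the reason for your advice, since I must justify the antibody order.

Order XCR1, CD11b, Mgl2, CD64 and MerTK antibodies as well. Exclude macrophages using MerTK, retain CD64+ DCs, and count these separately from XCR1+ cDC1s and Mgl2+ cDC2s. Give the wild-type chimeras identical imiquimod and toxin, and compare subset numbers and proportions alongside totals.

The reason is that one population can hide another's loss. In Cd11c.DOG lung during fungal allergy, daily toxin lowers conventional DCs while CD64+ DCs rise, so the total does not fall. That much is known. It has not been established for skin or for other CD11c-DTR lines, and this panel lets you check your own system.

Why the CD64+ cells rise is unknown. They may be recruited, or surviving cDC2s may lose Mgl2 and acquire CD64, so avoid equating missing Mgl2+ cells with dead ones.

Should cDC1s persist, review toxin, dosing and genotype. Should totals and subsets fall without a CD64+ increase, report straightforward depletion. Should conventional subsets fall as CD64+ DCs increase, treat the toxin as effective and document both changes.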